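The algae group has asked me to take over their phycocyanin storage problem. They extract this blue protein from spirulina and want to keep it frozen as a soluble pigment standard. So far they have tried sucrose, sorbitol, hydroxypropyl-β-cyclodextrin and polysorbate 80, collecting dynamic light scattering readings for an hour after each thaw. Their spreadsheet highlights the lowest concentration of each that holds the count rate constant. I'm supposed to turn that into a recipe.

A recipe depends on how much protein stays dissolved, and I don't have that number. The instrument only saw the aftermath of freezing, and it mostly sees the biggest particles. If those formed early and then stopped growing, the count rate would be constant with almost all the pigment insoluble. I can't read even partial rescue into the highlighted cells.

First, I'll freeze a wider series, with an additive-free control. Sucrose, sorbitol and cyclodextrin will run from well below 1 mM to tens or hundreds of millimolar. Polysorbate stays low, around 0.2–0.8 mM. Small amounts of polysorbate or cyclodextrin do benefit some proteins, so I won't dismiss those tubes.

Second comes the measurement that decides the recipe. I'll centrifuge each thawed sample and calculate 1 − A/A₀, where A is the supernatant's protein absorbance and A₀ belongs to never-frozen material. I'll use 280 nm with matched blanks, since the blue color can fade without precipitation. I should book the ultracentrifuge, as our benchtop model may leave more aggregate suspended. I want the dose with zero loss, which could be tens of times the highlighted one and could favor another additive.

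Third, I'll fit the initial scattering rates to v/v₀ = 1/[1 + (L/L₅₀)^h], where v₀ is the rate without additive, L is dose and h is steepness. The half-effect dose L₅₀ goes in my report purely as a measure of growth suppression.

Fourth, I'll examine radii from the first reading onward. Particles sitting near a micron would mean aggregation had already happened. Number-weighted plots could hide them by emphasizing small species.

Fifth, I'll check the survivors by sedimentation velocity for the native oligomer, or by calorimetry for a melting transition. High additive doses can themselves destabilize a fold.

Dose guidance rests on very few proteins, so only this series can settle ours. Color retention will need a separate check.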